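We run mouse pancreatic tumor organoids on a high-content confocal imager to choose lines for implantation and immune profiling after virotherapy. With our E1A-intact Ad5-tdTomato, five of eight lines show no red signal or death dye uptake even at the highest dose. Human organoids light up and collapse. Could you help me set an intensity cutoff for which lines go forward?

Base that decision on E1A, since any tdTomato cutoff could reject organoids whose infection stalled after entry. Dark, surviving mouse cells can still upregulate MHC I and CD80 and form treatment-responsive tumors. Starting with 0, 10, 100 and 1,000 PFU per cell, harvest organoids for E1A Westerns on days one and two. Advance every line showing E1A above an immediately washed control. Remove a line only when its highest dose is blank and the human organoids are positive. This extrapolates from one mouse line and backbone, so test the response after implantation.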